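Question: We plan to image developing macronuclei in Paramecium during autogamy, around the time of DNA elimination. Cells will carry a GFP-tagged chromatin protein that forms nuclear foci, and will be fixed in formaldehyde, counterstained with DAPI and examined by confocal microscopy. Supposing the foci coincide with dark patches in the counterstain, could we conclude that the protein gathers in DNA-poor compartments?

Best answer: Your claim would rest on the weakness of one label in a specialized compartment. A stain can be faint because its target is scarce or because the target stains badly there, and the image looks the same either way. If the second applied to your foci, you would place the protein away from DNA when it might sit where DNA is densest.

There is reason to suspect this in a ciliate. The heterochromatin bodies of developing Tetrahymena macronuclei are DAPI-dim, yet an anti-DNA antibody stains them intensely, so they probably concentrate DNA. Nobody knows why, and I can't say that Paramecium behaves likewise. Some dark compartments, such as nucleoli, really are DNA-poor.

Before concluding anything, stain with a sequence-independent antibody against double-stranded DNA, because a second dye could have the same blind spot. Titrate antibody and permeabilization, check that DNase removes the signal, and compare GFP-defined foci with nucleoplasm. Strong antibody staining would argue against depletion, while weak staining with both labels would support it. Add in situ hybridization for a repeated eliminated element to see whether that DNA lies inside.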